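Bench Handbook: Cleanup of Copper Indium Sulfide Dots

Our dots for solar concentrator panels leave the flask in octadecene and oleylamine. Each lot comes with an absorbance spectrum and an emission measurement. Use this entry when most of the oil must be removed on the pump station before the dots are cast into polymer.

The customary ethanol precipitation makes flocs that cannot anchor themselves in a column.

1. Shake crude with methanol and nonporous octadecyl-silanized beads. This material is untested, so proceed only if ultraviolet light shows coated beads.
2. Load a methanol-conditioned bed of these beads with crude plus methanol, because the undissolved oil wets them and retains the dots.
3. Extract impurities with two flush volumes of methanol. One flush volume clears 99.5% of a dye pulse.
4. Follow with just half a flush volume of ethanol, which extracts harder but can dislodge dots.
5. Redissolve the product with hexane.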